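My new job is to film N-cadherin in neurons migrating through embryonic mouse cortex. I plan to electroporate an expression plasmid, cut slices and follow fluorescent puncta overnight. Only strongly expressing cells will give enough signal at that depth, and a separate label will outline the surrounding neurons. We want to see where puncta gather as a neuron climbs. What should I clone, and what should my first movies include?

I need bright neurons that still migrate. Trimming only the ectodomain is no safeguard: strongly expressed, that tail-bearing design blocks zebrafish granule cell migration. Those cells tolerate Cadherin-2 with EC2–EC4 removed and mCherry replacing the tail, which still associates with tagged full-length cadherin. Neither deletion is proven sufficient alone.

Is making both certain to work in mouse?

No. Tolerance in fish granule cells may not carry over. I'll make both, film bright neurons beside non-expressing ones, and interpret puncta only if departure, direction and arrangement among neighbors match.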